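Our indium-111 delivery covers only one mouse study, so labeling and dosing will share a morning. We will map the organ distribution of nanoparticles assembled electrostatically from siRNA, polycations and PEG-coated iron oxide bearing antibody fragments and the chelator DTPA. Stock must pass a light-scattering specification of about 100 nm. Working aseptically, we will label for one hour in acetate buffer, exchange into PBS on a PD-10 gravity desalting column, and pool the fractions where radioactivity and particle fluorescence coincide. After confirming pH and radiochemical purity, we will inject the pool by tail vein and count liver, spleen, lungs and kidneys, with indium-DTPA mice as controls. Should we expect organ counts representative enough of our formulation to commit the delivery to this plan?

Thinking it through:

The stock passes its size specification before the steps most likely to change it. These particles are held together by charge, and we will first put them in acetate, normally mildly acidic for indium labeling, which can further protonate the polycations. PBS then shifts the pH back, screens charges and introduces phosphate, which can bridge polyamines. The assemblies could loosen or aggregate. PEG offers some protection, but the stock measurement cannot tell us whether it is enough.

On the PD-10, small indium species lag behind the particles, so unbound label should mostly be removed, and the purity check backs that up. Material stuck on the column costs us yield without distorting counts normalized to injected activity. Indium also stays on DTPA reasonably well over short studies, and our controls will show the renal pattern of free chelate. I am not much worried about the label.

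What the column cannot do is separate intact particles from modest aggregates or released iron oxide components, since all emerge in the void volume. Radioactivity and fluorescence could coincide, with excellent pH and radiochemical purity, in a pool that no longer resembles the stock.

After tail vein injection, that pool reaches the lung capillaries first. Aggregates several micrometers across can lodge there, while smaller ones are readily cleared by liver and spleen. Those are three of our four organs, and intact particles also accumulate in liver and spleen, so neither the counts nor the indium-DTPA mice would reliably expose the artifact. I cannot say aggregation is more likely than not, but it is plausible and could pass unnoticed into our only study.

We should commit the delivery only after rehearsing the full labeling and exchange with nonradioactive indium, confirming that the pool remains near 100 nm through the expected wait before dosing. On the morning itself, we should repeat light scattering on a sealed aliquot before injecting. If both pass, I would be reasonably confident in the organ counts.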